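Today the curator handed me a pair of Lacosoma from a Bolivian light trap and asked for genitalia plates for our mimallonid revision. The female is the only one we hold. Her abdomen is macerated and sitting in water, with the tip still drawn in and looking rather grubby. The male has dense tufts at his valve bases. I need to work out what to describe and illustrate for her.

A rushed plate could show nearly empty pouches that were actually full. That grime may be setae from a mate, lodged beside her papillae anales, and merely extending the segments could expel most of them. So I will inspect and photograph the tip still retracted, dorsally and ventrally, before any brushing or flushing. Then I will extend it slowly, save each side's contents separately, repeat the photographs and compare any setae with the male's easily shed ones. Evidence for such loss is slim, but my paired images will show whether it happens here.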